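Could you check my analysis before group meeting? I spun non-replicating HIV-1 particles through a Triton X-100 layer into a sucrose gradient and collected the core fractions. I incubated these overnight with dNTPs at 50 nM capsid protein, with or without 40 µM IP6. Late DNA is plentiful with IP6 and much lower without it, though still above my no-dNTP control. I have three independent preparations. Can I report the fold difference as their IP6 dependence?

Divide late copies with IP6 by late copies without it for each preparation, then report the geometric mean and spread. Your denominators exceed background, so these ratios are estimates rather than lower bounds.

This comparison can understate dependence when enveloped particles are opened with too little melittin, possibly because leftover membrane protects the core. Your cores passed through detergent and were separated from their envelopes, so there is no permeabilization dose to optimize. Present the result as the IP6 dependence of isolated cores in your buffer.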